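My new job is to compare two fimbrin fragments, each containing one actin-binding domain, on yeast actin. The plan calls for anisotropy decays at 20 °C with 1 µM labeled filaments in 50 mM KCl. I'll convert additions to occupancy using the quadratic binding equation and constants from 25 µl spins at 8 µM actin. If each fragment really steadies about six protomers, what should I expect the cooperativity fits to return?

The fit has to be told how many molecules are bound, and I'd be giving it numbers borrowed from a much more concentrated sample. An empirical constant may quietly depend on whatever was held fixed when it was determined. Everything calculated from it then inherits that dependence.

For me, the fixed quantity is actin, which drops eightfold between tube and cuvette. Among myosin-binding protein C fragments, dilution can leave one with about half the expected occupancy while sparing another. Nobody knows why, and there's too little evidence to assume that fimbrin follows suit. Still, if one of mine did, I'd be sharing its effect among twice as many molecules as were there. I'd get about three protomers for it and six for its partner, and start explaining a difference that doesn't exist. The quadratic only accounts for ligand taken out of solution, so it wouldn't catch this.

I can count on roughly six for both only with trustworthy occupancies, which means measuring each fragment under the anisotropy conditions. I'll spin 200 µl at 1 µM labeled actin, giving the same actin mass as before, in the cuvette buffer at 20 °C with any stabilizer matched. I'll cover every concentration in the titration and fit against those data alone. Even if the first fragment agrees with its prediction, the second gets its own series.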